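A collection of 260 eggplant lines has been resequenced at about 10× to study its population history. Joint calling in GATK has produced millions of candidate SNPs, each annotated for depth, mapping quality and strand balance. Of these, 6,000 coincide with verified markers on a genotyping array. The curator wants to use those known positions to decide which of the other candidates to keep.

Each call reflects both the plant's DNA and how well reads measure it. Array verification vouches only for the DNA, so some fraction b of the N markers will have artifact-like annotations.

Variant quality score recalibration fits its model of good calls to the markers, including that fraction. It then chooses a cutoff retaining a fraction s of truth sites. Only N(1 − s) can be rejected, so whenever b exceeds 1 − s, at least N[b − (1 − s)] bad sites must pass.

Suppose b is 0.05. With N = 6,000 and s = 0.999, at least 294 of 300 pass, along with every artifact scoring as well. Extra training sites leave this bound unchanged. To keep sensitivity high, we must reduce b.

Therefore, extract the markers from the raw calls and delete those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Use the rest as both training and truth, and recalibrate the unfiltered callset.

This argument does not establish the size of the gain. Check population clusters and linkage disequilibrium decay against deeply sequenced lines.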